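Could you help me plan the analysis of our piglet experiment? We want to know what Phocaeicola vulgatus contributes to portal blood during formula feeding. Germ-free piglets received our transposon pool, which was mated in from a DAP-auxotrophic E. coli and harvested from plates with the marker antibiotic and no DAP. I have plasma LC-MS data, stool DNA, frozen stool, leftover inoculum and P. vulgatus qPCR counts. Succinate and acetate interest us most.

First establish whether the piglets also received your donor. It usually resists the marker antibiotic, can survive DAP-free selection and makes both acids. Your qPCR would miss it, and its frequency in such pools is unknown.

1. Shotgun-profile the stool DNA, or run E. coli qPCR, with germ-free, extraction-blank and donor-spiked controls. Verify hits by culture and donor-specific markers.

2. Plate outgrown inoculum aerobically with and without DAP. DAP-dependent colonies suggest donor, and others suggest escapees or contaminants. Zero colonies from N cells caps the culturable donor fraction near 3/N at 95% confidence.

3. Calculate loads by multiplying genome-size-corrected read fractions by total cells per gram from flow cytometry.

4. If only P. vulgatus is detected, report monocolonisation and the detection limit. Otherwise, report a mixed exposure with both loads.

5. If donor is present, plot both acids against its load, remembering that a flat relationship does not clear it. Clean the pool with an independent counterselection, recheck purity and insertion diversity, and repeat the key comparison.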